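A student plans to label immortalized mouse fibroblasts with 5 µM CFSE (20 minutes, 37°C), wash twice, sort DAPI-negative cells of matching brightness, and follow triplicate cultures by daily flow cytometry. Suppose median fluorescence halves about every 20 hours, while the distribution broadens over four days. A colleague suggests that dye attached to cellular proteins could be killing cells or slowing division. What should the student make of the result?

Let's start with what CFSE was developed on: small, uniform, resting lymphocytes that keep their labelled proteins and split them evenly. Fibroblasts vary more in size and partition their contents less precisely. Sorting narrows the starting brightness, but unequal partitioning and varied cycle lengths will widen it again, so we expect broadening without sharp generation peaks, even in healthy cells.

Could the dye be harmful? It can be in lymphocytes at high loading, but 5 µM is an ordinary dose, and fibroblasts are generally tolerant. Substantial arrest would leave a persistently bright population and slow the median's decline. Instead, we have nearly five halvings in four days, at a pace typical of these cells. Dead cells could disappear unnoticed, but nothing here suggests much death.

We also rely on label staying put. Protein turnover removes some, especially on the first day. If the remaining label had a half-life of roughly a week, our 20 hours would correspond to division about every 23 hours, a modest correction.

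We should read this as ordinary proliferation, with division roughly every 20 hours or slightly longer. The broadening is not evidence of toxicity, and counts of labelled and mock-labelled cultures would settle any small remaining effect.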